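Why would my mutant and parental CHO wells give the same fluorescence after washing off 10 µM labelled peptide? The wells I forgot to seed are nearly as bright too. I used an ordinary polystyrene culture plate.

Your peptide is almost certainly sticking to the plate. The unseeded wells show that most of the signal needs no cells, so any difference between the lines is buried. Culture-treated polystyrene is negatively charged and readily holds cationic or hydrophobic peptides. Read a well that never saw peptide to exclude plate or medium fluorescence.

The best fix is to take the cells out before measuring, because lysing in the well releases the stuck peptide too. For surface binding, detach with EDTA first, incubate with peptide in low-binding tubes for 30 minutes on ice, and wash three times in cold PBS with 0.5% BSA. Move to fresh tubes at the last wash, then lyse or run flow cytometry. For uptake, incubate in the plate at 37 °C, wash with 0.5 mg/mL heparin if the peptide is cationic, then trypsinise and collect the cells. Skip heparin and trypsin for binding, as they remove what you want to measure.

Try 0.5, 1 and 2 µM as well, since 10 µM can saturate binding and hide a real difference.

If you need to stay in the plate, block with 1% BSA for an hour, though this may only partly help. Keep unseeded wells at every concentration, and aim for them to read below about a tenth of the parental signal.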